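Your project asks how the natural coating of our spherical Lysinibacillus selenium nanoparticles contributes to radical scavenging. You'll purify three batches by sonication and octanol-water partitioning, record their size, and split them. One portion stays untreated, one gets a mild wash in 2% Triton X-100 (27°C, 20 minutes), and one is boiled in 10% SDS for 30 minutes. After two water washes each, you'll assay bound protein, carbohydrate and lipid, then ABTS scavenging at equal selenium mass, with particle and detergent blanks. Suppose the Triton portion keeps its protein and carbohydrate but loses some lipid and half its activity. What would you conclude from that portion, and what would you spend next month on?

It is tempting to conclude that lipid supplies half the scavenging, since it is the only measured component that fell. That requires the Triton-washed particles to be otherwise comparable with the untreated ones when they reach the ABTS assay.

Simple loss of material is covered by assaying equal selenium mass. Your blanks address the particles' own color and any direct reaction of detergent with ABTS. Octanol carried over from purification is a poor scavenger, so removing it should cost little activity directly, and twenty minutes at 27°C is unlikely to transform the selenium core as boiling might.

However, size was recorded only before the split. Triton then removes part of the coating that helps keep the particles apart, and the water washes remove the detergent that could have stood in for it. Pelleting those particles may produce aggregates that never redisperse, while the finest particles may leave with the supernatant. Reports on detergent-treated particles are mixed, with some finding growth and others no significant size change. Aggregates would retain their protein, carbohydrate and selenium, yet expose less coating and less selenium surface to ABTS. For compact spheres, doubling the diameter halves the area per unit mass. Loose clusters lose less, but restricted access could still explain much of your result without lipid scavenging anything. Three batches could all reproduce this, and the boiled SDS portion cannot settle it because it changes even more at once.

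I would conclude only that Triton treatment lowers both bound lipid and activity. There is a real risk of mistaking lost dispersion for lost antioxidant chemistry, so I would hold off on lipid identification. Spend next month repeating the untreated and Triton comparison, sizing the final washed suspensions by light scattering in the assay medium, supported by electron microscopy, and testing whether gentle redispersion restores activity. Recovery of size and activity together would point to a coating that works by keeping particles dispersed, while a deficit at unchanged size would justify pursuing what Triton extracted.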